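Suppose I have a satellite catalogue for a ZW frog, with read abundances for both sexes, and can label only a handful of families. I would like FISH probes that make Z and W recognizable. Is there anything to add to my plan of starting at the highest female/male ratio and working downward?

Add two or three abundant families near 1, with the most abundant as candidates. Because ratios overlook location and include autosomal copies, they can bury good probes and promote autosomal polymorphisms, although the evidence amounts to roughly one family per failure in one frog.

Among further biased families, try abundant ones before rare ones. Keep rare families scoring at least 2 or lacking male reads, which deliver W-exclusive probes in a fish. Start by hybridizing your leader and the unbiased additions to several animals of each sex, including those sequenced, and keep whichever consistently distinguish Z from W.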